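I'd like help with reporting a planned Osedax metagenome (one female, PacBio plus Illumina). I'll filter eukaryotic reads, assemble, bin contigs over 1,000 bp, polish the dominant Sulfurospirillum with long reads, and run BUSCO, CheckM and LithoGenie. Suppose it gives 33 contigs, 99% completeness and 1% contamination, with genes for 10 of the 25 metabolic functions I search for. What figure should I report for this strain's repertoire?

LithoGenie detects metabolic genes by matching predicted proteins to curated models, so its count depends on how much of the genome you recover. CheckM estimates that recovery from conserved markers. At 99% completeness in 33 contigs, little is likely to be missing: scaling ten functions for a 1% gap adds only about 0.1 of a function. Likewise, 1% contamination is unlikely to have supplied an extra one.

Report 10 of the 25 functions searched (40%), without correction, alongside the completeness and contamination estimates. List the ten as functions the strain has the genetic potential to perform, and describe the other fifteen as not detected.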